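Look at a froghopper's skeletal spring under a confocal microscope, and you might call everything blue resilin, the elastic protein. You would probably overestimate it, because ordinary cuticle glows blue as well. Microscopists therefore stain the resilin to move it into another colour. A detector cannot separate two substances that answer at the same wavelength.

Now judge this proposal.

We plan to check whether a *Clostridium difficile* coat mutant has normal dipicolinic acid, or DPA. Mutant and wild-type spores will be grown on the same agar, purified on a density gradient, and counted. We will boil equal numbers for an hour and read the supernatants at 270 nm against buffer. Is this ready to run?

Your resilin is DPA, and your cuticle is whatever else in that supernatant absorbs ultraviolet, including proteins and nucleotides. The reading will err upward, possibly much further in the mutant, and you could declare a defective strain normal.

So it isn't ready. Spores with next to no DPA can absorb strongly before any boiling, which means that equal boiled readings leave their content unknown. Give each preparation an equal, unboiled aliquot, held at 37°C for that hour, and subtract its reading. Then move DPA into another colour. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm. If the assays disagree, believe terbium, provided that spiked DPA is recovered.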